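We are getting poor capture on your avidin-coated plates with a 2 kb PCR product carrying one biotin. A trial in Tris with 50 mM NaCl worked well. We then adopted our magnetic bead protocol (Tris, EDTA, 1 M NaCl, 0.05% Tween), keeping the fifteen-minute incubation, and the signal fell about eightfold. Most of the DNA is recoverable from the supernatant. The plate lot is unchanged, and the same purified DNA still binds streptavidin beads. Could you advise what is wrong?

The likeliest cause is the 1 M NaCl. Avidin is positively charged at neutral pH, so in low salt it attracts DNA and holds it at the surface, helping the single biotin find a site. High salt screens that attraction. Streptavidin beads lack this positive charge and are mixed throughout the sample, so their protocol transfers poorly. Some of your original signal may also have been DNA held by charge alone.

The short incubation probably contributes, since 2 kb DNA diffuses slowly to the well surface. Tween is a much less likely cause, and your bead result shows that the biotin is accessible.

You can separate these possibilities on one plate, using duplicate wells and equal DNA input:

1. Compare 50, 150 and 1,000 mM NaCl for fifteen minutes, keeping EDTA and Tween constant, alongside your original buffer. Recovery at 50 mM confirms the salt effect. If only the original buffer works, omit the additives during binding.

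2. Repeat those conditions in wells preblocked with 100 µM free biotin, or with unbiotinylated product. Any signal above the blank is nonspecific.

3. Bind at 50 mM, then wash three times for five minutes with your 1 M buffer. Signal that survives washing and is prevented by free biotin represents specific capture.

4. Incubate at 150 mM and 1 M for two hours with shaking. A large increase shows that capture was limited by time.

For routine use, we suggest 10 mM Tris pH 7.5, 1 mM EDTA, 0.05% Tween and 50 to 150 mM NaCl, shaking for one to two hours at room temperature in the smallest volume that covers the well bottom. Follow with the high-salt washes and a rinse in assay buffer.

If specific capture remains low, incubate overnight at 4 °C and repeat the DNA cleanup, since residual biotinylated primer competes much more on plates than on high-capacity beads. If you must bind in 1 M salt, the beads are the safer choice.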